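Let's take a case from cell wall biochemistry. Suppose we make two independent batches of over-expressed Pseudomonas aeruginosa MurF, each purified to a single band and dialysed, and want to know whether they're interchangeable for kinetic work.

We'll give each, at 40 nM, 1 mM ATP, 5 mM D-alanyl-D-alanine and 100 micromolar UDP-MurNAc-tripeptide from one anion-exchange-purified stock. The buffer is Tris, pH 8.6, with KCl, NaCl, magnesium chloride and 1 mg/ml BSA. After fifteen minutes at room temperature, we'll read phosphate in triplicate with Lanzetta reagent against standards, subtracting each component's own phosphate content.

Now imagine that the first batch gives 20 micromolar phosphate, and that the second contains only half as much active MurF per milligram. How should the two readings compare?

I'll first check whether the reading can scale with enzyme. MurF releases one phosphate per ligation, so 20 micromolar means that 20% of the tripeptide, 2% of the ATP and almost none of the dipeptide have been used. Could that already be a plateau? The tripeptide stock would have to be about fivefold weaker than labelled, which is unlikely for purified material. With 80 micromolar left and ATP far exceeding ADP, I expect only slight curvature.

Next I wonder about phosphate made without ligation, since subtracting each component's own phosphate wouldn't remove ATPase activity. A contaminant at roughly 1% of the enzyme would be around 0.4 nM and would need five or six turnovers per second to add even 2 micromolar. To dominate the reading, it would need several tens per second. That is possible, but nothing suggests so active a contaminant in these single-band preparations. Background from the shared reagents would likewise have to reach several micromolar to obscure a twofold difference. A complete mixture lacking tripeptide would measure both, along with any ATP hydrolysis in the acidic colour reagent.

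I therefore expect the second batch to give about 10 micromolar phosphate, half the first reading, or perhaps nearer 11 because the faster reaction depletes its substrate slightly more. The assay should resolve that easily. The batches would not be interchangeable at equal protein concentration, and I would need about 80 nM of the second to match 40 nM of the first.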